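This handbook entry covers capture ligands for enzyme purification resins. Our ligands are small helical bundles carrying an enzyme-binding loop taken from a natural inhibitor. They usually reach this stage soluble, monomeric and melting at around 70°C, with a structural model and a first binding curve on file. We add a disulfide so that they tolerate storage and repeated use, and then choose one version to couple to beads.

1. Measure the natural inhibitor with any contacts missing from the graft mutated. This sets a realistic affinity, and a ligand already there has less to gain.
2. Search the entire bundle for interhelical pairs with Cβ distances of about 3.5–4.5 Å and χ3 near ±90°. Leave contacts and loop-shaping residues intact to protect binding.
3. Always include a scaffold-only pair connecting the far ends of the helices that flank the loop. Stable bundles can have misaligned helices, and a remote tie may strengthen binding over tenfold, outdoing closer ones.
4. Also make a junction pair and a pair linking the loop to the remaining helix. Experience with remote ties is too narrow to say that they usually win.
5. Remove disulfide-linked dimers, since avidity can imitate improvement.
6. Assay every version with its parent, even those meant only for durability. Scout from 5 nM to 50 µM, then use individual twofold series and long dissociations, because one shared range can hide a large gain.
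7. Choose on KD and off-rate, because a melt cannot show whether the loop is correctly placed.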